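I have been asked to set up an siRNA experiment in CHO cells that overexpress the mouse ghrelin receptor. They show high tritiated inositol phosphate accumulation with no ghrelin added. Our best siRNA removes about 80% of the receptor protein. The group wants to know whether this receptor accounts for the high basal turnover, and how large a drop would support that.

My first instinct is to require an 80% drop, but that could make me dismiss the right receptor. This one is strongly constitutive and Gq-coupled, and when it is overexpressed, a fraction of it may keep the pathway nearly saturated.

For a rough forecast I can use S = R(1 + K)/(R + K), with R and S the fractions of protein and signal left, and K the expression giving half the plateau. Borrowing K = 0.1 from US28, my R of 0.2 leaves roughly 70% of the signal, even if the receptor causes all of it. That constant is tentative for US28 and only a guess here.

I will therefore titrate the siRNA, quantify protein against diluted lysate, and divide inositol phosphate counts by total incorporated label. After subtracting the parental CHO value, I will express each result relative to control siRNA and plot S against R.

To settle where the turnover comes from, I need cells lacking the receptor or carrying a coupling-defective version. A small siRNA effect cannot rule the receptor out.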